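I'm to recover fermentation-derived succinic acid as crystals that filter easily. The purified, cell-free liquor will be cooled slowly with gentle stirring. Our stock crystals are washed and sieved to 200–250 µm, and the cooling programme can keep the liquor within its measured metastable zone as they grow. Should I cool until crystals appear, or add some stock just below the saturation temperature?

Adding solid before a filtration can misfire if growth gets spread across a multitude of tiny particles. That may be why seeding feruloyltyramine in live E. coli broth makes it clog filters.

But that explanation requires many small particles, either added or newly formed. Mine start coarse, with their dust washed off, and grow in clean liquor under conditions that avoid a burst of nucleation. This is textbook seeded crystallization. Waiting would mean crossing the metastable limit and inviting a shower of fines.

I'll add the sieved stock just below saturation, hold briefly for growth to begin, follow the cooling programme and filter as usual.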